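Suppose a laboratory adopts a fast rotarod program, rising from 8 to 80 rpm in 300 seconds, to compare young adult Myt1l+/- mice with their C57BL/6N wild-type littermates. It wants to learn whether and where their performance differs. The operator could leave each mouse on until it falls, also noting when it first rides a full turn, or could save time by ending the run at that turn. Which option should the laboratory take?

Every fall latency is the sum of two intervals. Write F = R + A, where R is time to the first complete passive rotation and A is time on the rod afterward. Subtracting mutant means from control means gives ΔF = ΔR + ΔA.

Ending at the rotation measures only ΔR. Timing only falls gives the sum, which is easily misread as poor coordination. Measuring both yields ΔA = ΔF − ΔR.

On this fast ramp, just as at 4–40 rpm, these mutants fall earlier and ride fewer turns with no detectable ΔR. The shortcut therefore discards the term that carries the phenotype.

The procedure follows directly. Note R, keep timing to the fall or 300 seconds, and count turns. With no rotation, mark the trial and set R = F. Equal ΔR and ΔF place a gap before clinging, while any excess in ΔF arises afterward. Treat ΔR as negligible only if its confidence interval excludes a meaningful deficit.

Explaining ΔA takes weight comparisons within sex, then grip and beam tests if it persists. To measure it, choose the first option.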